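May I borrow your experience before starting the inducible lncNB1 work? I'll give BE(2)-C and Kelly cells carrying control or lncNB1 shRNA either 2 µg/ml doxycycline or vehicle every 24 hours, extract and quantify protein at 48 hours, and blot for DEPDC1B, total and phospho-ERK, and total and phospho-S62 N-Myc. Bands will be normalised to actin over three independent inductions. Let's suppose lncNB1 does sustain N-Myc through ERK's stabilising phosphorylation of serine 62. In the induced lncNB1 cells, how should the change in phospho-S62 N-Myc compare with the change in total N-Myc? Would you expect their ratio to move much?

Let's draw two pools of N-Myc, one phosphorylated at S62 and relatively stable, the other unphosphorylated and quickly degraded. When we remove lncNB1, ERK activity falls and less N-Myc enters the protected pool. The unprotected protein doesn't pile up, because its half-life is only tens of minutes. By 48 hours, total N-Myc will have followed the phosphorylated form down, and what remains will still be enriched for phospho-S62. The ratio would collapse only if a large unphosphorylated pool persisted.

Could we lose N-Myc simply because the cells are unwell? Growth may be slowing by harvest, but induction and RNA depletion use up part of those 48 hours, and equal protein loading corrects for having fewer cells. To explain a large loss, much of the harvested population would have to be dying or shutting down translation. That is unlikely this early, and we would expect obvious detachment or poor protein recovery to accompany it. Our control shRNA cells cover any effect of doxycycline itself.

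So we should see phospho-S62 and total N-Myc both fall clearly in both lines, by broadly similar proportions, with the phospho band perhaps falling somewhat further. Their ratio should stay near control or dip modestly, while phospho-ERK falls and total ERK holds steady. We should report each N-Myc band against actin, and a nearly flat ratio would be fully compatible with the proposed mechanism.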